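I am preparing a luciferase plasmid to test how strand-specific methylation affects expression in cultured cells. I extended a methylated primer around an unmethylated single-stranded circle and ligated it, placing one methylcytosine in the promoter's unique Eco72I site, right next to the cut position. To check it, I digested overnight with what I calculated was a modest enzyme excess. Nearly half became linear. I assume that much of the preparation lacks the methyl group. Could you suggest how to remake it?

Hold off on remaking it, because a correct preparation could give this result. Your design is hemimethylated, and Eco72I still cuts such sites, even with the methyl group beside the scissile bond. A modest calculated excess does not ensure protection. Expect very roughly half cleavage at 1.8 units per pmol for 16 hours at 37 °C. That is a loose figure for short duplexes, so your plasmid needs its own calibration.

1. Make four oligonucleotide duplexes spanning your site, carrying no methyl group, one on top, one on the bottom, or both.
2. Find conditions that fully cut the unmethylated duplex and spare the doubly methylated one. Measure h, the fraction cut with your strand methylated, and confirm it in a plasmid carrying a defined synthetic insert.
3. Digest your preparation at matching units per site and time. Score linearization on a native gel, since denaturing gels also count nicks.
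4. Apply C = N + hH, where C, N and H are the cut, unmethylated and hemimethylated fractions. Your template was unmethylated, so H = 1 − N and N = (C − h)/(1 − h).

Consider rebuilding only if C clearly exceeds h.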